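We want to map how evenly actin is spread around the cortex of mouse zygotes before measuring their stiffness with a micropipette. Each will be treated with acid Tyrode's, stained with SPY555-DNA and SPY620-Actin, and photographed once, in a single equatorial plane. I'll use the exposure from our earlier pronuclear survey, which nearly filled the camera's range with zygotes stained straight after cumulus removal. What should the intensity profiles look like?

Bleaching over repeated frames is the usual fear with intensity measurements, but you take only one picture of each embryo.

What catches my attention is an exposure with little spare range being moved to a different preparation. Any step that increases staining can then drive the signal to the detector's ceiling, where unequal values all read alike.

Your survey embryos had their zona pellucida, and the new ones won't. Although the zona is porous, its removal with acid is reported to make these dyes label mouse zygotes much more strongly. The evidence is qualitative, and it's unclear whether the acid or the loss of the coat does it. I would expect brighter rings, quite possibly with flat, clipped profiles. You could then call an uneven cortex uniform, or think these embryos richer in actin than the earlier ones.

Keep the removal before staining, since the extra signal is useful, but retire the old exposure. Prepare pilot zygotes exactly like the real ones, including the acid, the KSOM washes and 1.5 hours in SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Adjust each channel separately, because the gain for each dye is unknown. Lower the exposure until the brightest patch in the brightest zona-free embryo sits comfortably below saturation, and use that setting for the whole series.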